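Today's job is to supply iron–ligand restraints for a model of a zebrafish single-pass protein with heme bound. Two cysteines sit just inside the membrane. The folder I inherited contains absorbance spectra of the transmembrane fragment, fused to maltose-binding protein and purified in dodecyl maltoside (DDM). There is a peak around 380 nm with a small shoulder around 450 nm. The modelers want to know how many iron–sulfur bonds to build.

Most people would match that peak to one thiolate and send off one restraint. But I only know what the fragment does in DDM. Heme can stay attached after a detergent has cost it a ligand, and that shoulder could be the remnant of a two-thiolate site. Every simulation would inherit my miscount.

So I need a fresh batch of membranes, divided in two. I'll extract one part with 1% fresh Triton X-100 and run its amylose column at 0.1%. The other gets 2% DDM, dropping to 0.2%. I'll read both against their elution buffers.

Should Triton give a split band near 370 and 450 nm, I'll test each cysteine mutant in Triton and seek electron paramagnetic resonance confirmation before proposing two bonds. Should both give the lone peak, one bond becomes more defensible, provided I exclude free hemin by gel filtration and an imidazole test, looking for bands near 360 and 421 nm.

There is little precedent here, so the modelers get both spectra. Neither proves the native arrangement, and mutants won't tell me whether the sulfurs come from one subunit.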